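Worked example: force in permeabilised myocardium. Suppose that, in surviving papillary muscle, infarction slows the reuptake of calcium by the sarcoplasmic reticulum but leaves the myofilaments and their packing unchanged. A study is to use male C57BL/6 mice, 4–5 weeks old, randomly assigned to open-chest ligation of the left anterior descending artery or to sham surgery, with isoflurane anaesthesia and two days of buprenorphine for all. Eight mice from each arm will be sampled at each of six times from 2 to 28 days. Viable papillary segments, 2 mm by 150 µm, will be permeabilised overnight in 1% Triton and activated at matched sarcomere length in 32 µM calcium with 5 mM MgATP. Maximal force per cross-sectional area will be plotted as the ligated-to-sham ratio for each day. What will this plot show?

The obvious expectation is a flat line at a ratio of about 1. Triton dissolves the membranes, including the sarcoplasmic reticulum, so the bath sets the calcium concentration and reuptake no longer plays a part. At 32 µM calcium, with ample MgATP and matched sarcomere length, maximal force per area depends on the myofilaments and their packing, both of which are unchanged.

Could surgery, recovery or growth bend that line? These mice are young and will mature appreciably over four weeks, so absolute force might drift. To move the ratio, however, such an effect would have to differ between the arms. The mice are randomised, both arms have the chest opened and receive the same drugs, and each ligated group is divided by shams of the same age and recovery time. Shared changes therefore cancel.

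The expectation holds. The plot will stay near 1 from day 2 to day 28, with the sampling scatter expected from eight mice per group and no systematic trend.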